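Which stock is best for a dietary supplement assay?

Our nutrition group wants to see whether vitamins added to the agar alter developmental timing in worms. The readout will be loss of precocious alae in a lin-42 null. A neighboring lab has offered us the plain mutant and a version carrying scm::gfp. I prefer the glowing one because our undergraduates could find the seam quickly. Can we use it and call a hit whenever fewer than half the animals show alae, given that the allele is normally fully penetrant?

Take the plain mutant. With the glowing one, even your solvent control could qualify as a hit, because lin-42 nulls carrying scm::gfp may make almost no early alae before you add anything. Adjusting the cutoff would not help, as there would be hardly any phenotype left to lose.

Teach the students to recognize alae under DIC and log them as missing, partial or complete. Compare each supplement with a concurrent solvent control of the same strain at the L3 molt. Keep plates sparse and lawns plentiful, or starvation will mimic a hit. Start with over four times as many eggs as animals needed, because most arrest early.

If fluorescence is essential, qualify the marker first. The best candidate is elt-5::his-24::mCherry, which seems to retain the phenotype, unlike the strongly suppressing mlt-10::gfp. Examine about 20 untreated mutants with it and 20 without, and use Fisher's exact test on both overall and complete alae frequencies. This catches only large effects, but it is worth doing because current knowledge rests on one allele. Repeat any promising vitamin in reporter-free worms before believing it.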